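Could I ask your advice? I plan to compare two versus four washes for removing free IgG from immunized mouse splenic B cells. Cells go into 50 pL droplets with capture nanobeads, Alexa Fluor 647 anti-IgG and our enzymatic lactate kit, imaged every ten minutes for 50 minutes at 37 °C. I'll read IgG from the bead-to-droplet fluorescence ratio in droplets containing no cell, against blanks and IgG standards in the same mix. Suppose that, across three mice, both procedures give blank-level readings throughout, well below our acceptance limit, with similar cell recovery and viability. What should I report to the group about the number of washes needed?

The main question is whether a blank-level reading could hide IgG that is really there. Your lactate reagents might conceivably affect antibody binding or fluorescence, but the standards sit in the same mix, so any such interference would show up in them. Provided they resolve your acceptance limit from the blank, that explanation falls away. Alexa Fluor 647 is also spectrally well separated from the usual lactate reporters, and a ratio within each droplet cancels much of the variation in illumination.

A bead assay can also read low when a large excess of IgG saturates the capture sites and ties up the detection antibody. That would need a very high concentration to survive two washes, each removing most of the supernatant. It would also have to survive two more without ever falling into the responsive range, in all three mice. I don't find that credible. Slow binding is no better an explanation, since diffusion across a 50 pL droplet is quick and you have followed the signal for 50 minutes.

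Then there is whether droplets without cells are the right place to look. For free IgG they are, because they sample the same suspension fluid that surrounds the cells at encapsulation. They also capture antibody secreted between the last wash and droplet formation, so your result covers that source under your current timing. They say nothing about IgG carried on cell surfaces, but that is a separate question from the one you set. With recovery and viability similar, neither procedure appears to have achieved its low background by losing or killing more cells.

I would tell the group that two washes are sufficient for this preparation: in three mice, free IgG was indistinguishable from blank and well below the acceptance limit, and four washes gave no measurable benefit. I would be confident adopting two, with the same volumes and handling times, and I see no need for another experiment first.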